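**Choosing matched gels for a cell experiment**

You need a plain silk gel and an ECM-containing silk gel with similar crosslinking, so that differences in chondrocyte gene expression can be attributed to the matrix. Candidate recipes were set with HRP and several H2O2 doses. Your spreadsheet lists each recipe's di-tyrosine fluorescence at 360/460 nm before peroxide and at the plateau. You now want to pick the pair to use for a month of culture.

**Likely problem**

Equal fluorescence gains may conceal unequal crosslinking. HRP and peroxide together can reduce ECM's own fluorescence during approximately the first ten minutes, and stronger peroxide reduces it more. The blend's gain may therefore read low, leading you to pair it with a less crosslinked silk gel. Your pre-peroxide column cannot expose this, and neither would a control with peroxide omitted.

**Remedy**

1. Rerun the candidates with ECM-only wells at each ECM concentration and peroxide dose, including the usual HRP. These wells matter most because no silk signal masks the loss. Include matching silk-only wells, and ECM without HRP for drift.
2. Collect readings immediately before and after peroxide, then every five minutes or sooner. Define F(0) as the reading before addition, switching to the one after if dilution is significant.
3. Subtract each well's F(0) to get S(t) for silk and B(t) for blends.
4. Identify the low point, tmin, of the averaged ECM-only trace for every batch and condition.
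5. From that time forward, compute E(t) = F(t) − F(tmin). List D = F(0) − F(tmin) beside it, and assign no crosslinking value to the dip itself.
6. Graph B(t) against S(t) + E(t) at the same reagent doses. The contributions may not add, so do not match recipes on B(t) − E(t) as though it were silk crosslinking alone.
7. Choose your pair twice, first with the measured blend plateaus and then with D added. If the choice changes, fluorescence has not settled the match.
8. Verify that the chosen recipes form stable gels. If stiffness matters to the cells, measure it directly.

**Limits of the fix**

Adding D is only a sensitivity check, because the true loss in a blend is unknown. Experience with different ECM sources is also scant. Check yours by comparing the peroxide series with and without HRP. If there is no dip, your spreadsheet's simple differences need no further background correction.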